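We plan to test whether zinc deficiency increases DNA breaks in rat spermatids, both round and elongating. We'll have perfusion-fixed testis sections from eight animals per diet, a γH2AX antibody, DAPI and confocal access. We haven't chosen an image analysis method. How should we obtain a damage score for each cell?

Any score will require assigning light to a nucleus that is in close contact with another structure. At such contacts, antibody bound on the wrong side is easily included in the measurement.

Rat spermatids, like those of mice, wear an acrosome against the nucleus. Staining there would raise your scores, and altered acrosome development could be mistaken for breakage.

In mice, anti-γH2AX may cross-react with the acrosome, but this is unconfirmed and labs disagree. For rats it is only a suspicion, which no-primary slides and bright sex bodies cannot settle. Co-stain normal testis with peanut agglutinin, starting near 5 µg/mL, and inspect planes 0.3 µm apart. At stages where γH2AX follows the acrosome, exclude that structure and a margin matching your optical blur. At the rest, score whole nuclei. Count foci in round cells, and compare intensities in step-matched elongating cells, where remodeling produces real γH2AX.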